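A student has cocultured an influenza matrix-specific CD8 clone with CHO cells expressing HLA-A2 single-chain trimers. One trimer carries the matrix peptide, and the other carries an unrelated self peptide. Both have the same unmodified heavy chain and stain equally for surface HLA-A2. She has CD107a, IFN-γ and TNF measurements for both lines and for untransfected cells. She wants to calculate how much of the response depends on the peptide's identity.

Each measured response consists of background, any reaction to HLA-A2 regardless of peptide, and peptide-specific activation. At equal density, the lines share the first two terms, so subtraction isolates the third.

A control that retained the cognate peptide and relied on K66A could break this logic through residual recognition or reduced expression. That design would call for testing V152E. Here the control changes the peptide and leaves the heavy chain intact, so the ordinary calculation holds. For each readout, subtract the percentage of positive cells with the self-peptide trimer from that with the matrix trimer.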